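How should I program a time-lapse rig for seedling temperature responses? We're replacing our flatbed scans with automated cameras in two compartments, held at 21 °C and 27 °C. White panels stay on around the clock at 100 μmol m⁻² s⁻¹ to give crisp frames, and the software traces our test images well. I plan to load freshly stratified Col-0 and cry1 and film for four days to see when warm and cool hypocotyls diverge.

Nearly everyone starts by setting the lamps for the best picture. Your imaging light is also your growth light, though, and at that level CRY1 keeps young wild type from responding much. Extra frames won't separate curves that barely diverge.

Program brightness, temperature timing and day length as a set. To film from germination in constant light, drop to about 10 μmol m⁻² s⁻¹ and lengthen the exposure. To keep 100, run both compartments at 21 °C for four days, then raise one to 27 °C and film four more. Expect warm seedlings to end up at least twice as long either way. Bright 8-hour days can also work from germination, but night frames would need infrared illumination to preserve darkness.

Your choice affects the genotype comparison too. In percent terms, cry1 should outrespond Col-0 on your current program, yet underrespond on the dim or delayed-warming programs.

These settings haven't been validated broadly, so trial both genotypes at several panel levels. Compare final mean lengths and 100 × (L27 − L21)/L21, using at least 30 seedlings per group in three independent runs.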